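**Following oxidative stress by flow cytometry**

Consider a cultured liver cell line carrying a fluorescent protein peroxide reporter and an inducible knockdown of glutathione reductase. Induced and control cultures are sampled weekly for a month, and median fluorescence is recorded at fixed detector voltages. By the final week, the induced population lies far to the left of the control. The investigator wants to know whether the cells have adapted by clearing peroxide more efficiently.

Prolonged redox disruption may extinguish the reporter itself, so dim cells can still be stressed. Fixed voltages cannot correct this. Because evidence for such loss is limited, test for it directly. Every week, compare each group with reporter-free cells and challenge an aliquot with peroxide. Interpret only weeks in which all groups exceed background and respond. Count dark samples as unmeasurable, and never silently gate out dark cells. For late cultures, measure damage independently of the reporter, for example by immunoblotting for 4-hydroxynonenal adducts relative to total protein.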